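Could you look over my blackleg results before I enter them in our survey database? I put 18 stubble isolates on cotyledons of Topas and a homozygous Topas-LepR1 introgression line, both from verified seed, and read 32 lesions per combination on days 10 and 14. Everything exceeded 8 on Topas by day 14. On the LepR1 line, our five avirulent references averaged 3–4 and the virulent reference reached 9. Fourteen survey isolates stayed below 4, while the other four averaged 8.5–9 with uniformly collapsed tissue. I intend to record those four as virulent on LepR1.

Go ahead and record them as virulent. High scores become doubtful when a resistance gene sits in a background that expresses it weakly, as can happen in Westar-derived lines, or in a line nobody has calibrated. Some avirulent isolates can then produce large lesions even while a single control looks resistant. Your gene is in Topas, and your line held five different avirulent references to 3–4, so that concern does not apply.

Finish the analysis in the ordinary way.

1. List each isolate's day 14 mean on the LepR1 line beside its mean on Topas.
2. Enter the four at 8.5–9 as virulent, because they cause essentially as much disease with the gene as without it.
3. Enter the other fourteen as avirulent. Their full disease on Topas shows that the inoculum was sound.
4. Attach the reference scores, seed lot details and readings from both dates.

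There is no need to repeat this in a second background. Label the entries as cotyledon phenotypes, since the assay does not establish how LepR1 crops will perform in the field.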